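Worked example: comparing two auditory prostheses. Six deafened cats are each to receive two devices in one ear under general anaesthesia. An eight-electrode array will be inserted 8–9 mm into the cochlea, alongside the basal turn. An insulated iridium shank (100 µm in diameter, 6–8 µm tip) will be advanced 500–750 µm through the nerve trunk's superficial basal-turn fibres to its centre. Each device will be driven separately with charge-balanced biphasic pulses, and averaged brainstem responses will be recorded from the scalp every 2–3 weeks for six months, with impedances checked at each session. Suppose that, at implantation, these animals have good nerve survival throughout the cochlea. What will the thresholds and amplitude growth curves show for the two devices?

The scalp response reflects how many fibres fire synchronously and drive the brainstem. The shank's tip lies among axons, so a small current reaches threshold. The cochlear array sits in conductive perilymph, separated from the neurons by bone, so it needs more current but then reaches many fibres together. Central, more apical fibres should contribute well, because electrical stimulation bypasses the travelling-wave delay that disperses their acoustic responses.

Stimulus artefact, facial muscle activity or vestibular responses could imitate this signal. Without auditory excitation, however, there would be only a polarity-reversing artefact and, at high currents, waves of different shape or latency. Alternating polarity and following the characteristic peaks at roughly 1–4 ms should separate them. Hair-cell responses should be negligible after deafening.

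The shank could also damage basal fibres serving the array, handicapping its competitor without changing impedance. Yet a track 100 µm wide and 500–750 µm long occupies roughly 5% of the cross-section of a nerve 1–1.5 mm across. Even with greater local loss among basal fibres, this should trim the array's amplitude without reversing a severalfold threshold difference. With good initial survival, both devices have ample targets.

The penetrating electrode should therefore have clearly lower thresholds, roughly tens of microamperes against hundreds for the array, depending on pulse width and configuration. Both should give orderly amplitude growth. The shank's curve will probably begin earlier and rise more gradually per decibel as excitation spreads outward from the tip, while the array's should begin later and rise more steeply. Maximum amplitude need not favour the shank, whose small tip limits safe charge. Over six months, encapsulation and neural degeneration may raise thresholds and reduce amplitudes, but the shank's threshold advantage should persist while it remains in place.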